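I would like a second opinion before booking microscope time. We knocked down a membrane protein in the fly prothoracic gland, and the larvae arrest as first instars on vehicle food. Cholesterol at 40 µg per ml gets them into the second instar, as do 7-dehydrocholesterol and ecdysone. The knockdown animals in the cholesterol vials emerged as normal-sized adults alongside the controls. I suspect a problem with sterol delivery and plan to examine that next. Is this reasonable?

A quick verdict of poor sterol delivery can be wrong when cholesterol yields only small, stalled second instars, since extra substrate can coax one molt from a broadly weakened pathway. Your animals, however, became normal adults on schedule. That is complete rescue, so your reading is the appropriate one. Go ahead with uptake or trafficking as the working hypothesis. Stain knockdown and control ring glands with filipin at matched stages, include an npc1a knockdown as a reference, and look for free sterol that is depleted or trapped inside the cells.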